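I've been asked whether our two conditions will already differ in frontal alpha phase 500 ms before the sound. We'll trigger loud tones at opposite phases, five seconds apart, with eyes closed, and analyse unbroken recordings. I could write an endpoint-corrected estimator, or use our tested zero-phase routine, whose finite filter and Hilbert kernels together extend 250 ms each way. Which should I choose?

Epoch edges would be the standard concern, but we'll filter continuous data. I do notice a forward-looking estimate with a large response downstream, which can make distinct conditions seem similar. At P1, about 60 ms after a tone, correctly targeted conditions can appear around 40° apart instead of the causal 170°, probably because later activity seeps backward.

For that to affect my answer, the response must fall inside the window. Mine runs from 750 to 250 ms before the tone, and the previous tone is over four seconds earlier. Phases may well collapse at P1 in these very recordings, but nothing from that period enters my calculation.

New code would gain me nothing here. I'll run the tested zero-phase routine, read phase at −500 ms, and compare the conditions as usual.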